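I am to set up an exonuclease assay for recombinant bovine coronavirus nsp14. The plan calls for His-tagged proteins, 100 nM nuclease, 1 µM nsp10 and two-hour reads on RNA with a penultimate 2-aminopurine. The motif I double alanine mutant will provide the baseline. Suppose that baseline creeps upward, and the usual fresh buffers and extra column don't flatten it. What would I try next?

All that cleaning assumes that I already know what the pure protein does, when I only know which side chains it lacks. Removing catalytic groups can slow an enzyme enormously without stopping it, and enough protein and time can make the remainder visible.

I would be giving this mutant two hours and plenty of its activator. If the creep is its own, it will follow the protein through every column, and I could spend weeks chasing an RNase that isn't there. Subtracting the trace would also make every other variant look too weak.

For the bovine protein this is only a suspicion. Even for SARS-CoV-2 D90A/E92A, results conflict and nobody knows why. With nsp10 it can lag and then slowly release penultimate 2-aminopurine, yet other labs see no cleavage by FRET or gel.

So my next move is to take the reaction apart. I'll purify the subunits separately, then run 1 µM nsp10 alone, each nuclease variant alone at 100 nM, and the mixtures, all against RNA without enzyme. If one component reproduces the creep, more cleaning makes sense. If it appears only on mixing, intrinsic catalysis becomes more likely, though stray wild type would behave that way too. Then I'll check that same preparation on a gel and record the detection limit of each assay.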